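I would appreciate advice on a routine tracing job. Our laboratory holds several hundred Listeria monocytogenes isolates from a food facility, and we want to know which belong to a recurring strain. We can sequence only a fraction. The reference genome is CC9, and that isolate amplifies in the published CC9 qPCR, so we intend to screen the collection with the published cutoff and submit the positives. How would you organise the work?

What catches my eye is that your whole selection rests on one isolate having amplified. The CC9 marker lmo1118 can be present in that isolate and deleted from its closest relatives. Often almost none are missed, but an affected clone might hide a tenth to a third of its members. Evidence for such high losses is narrow, so check any genomes you already hold.

Organise the work around proving which isolates belong elsewhere. Retain CC9 positives, then take the negatives through assays for the facility's other clonal complexes, starting with the most prevalent. An isolate drops out only on a convincing positive.

Establish your own Ct cutoffs from known positives and negatives at similar DNA concentrations, just past the early true positives. Later signals may come from the wrong complex and should count as unassigned.

Verify the species of unassigned isolates and sequence them, together with a spread of CC9 positives and a few exclusions. Genomic distance then identifies your strain. Expect smaller savings if the facility harbours many unexpected complexes.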